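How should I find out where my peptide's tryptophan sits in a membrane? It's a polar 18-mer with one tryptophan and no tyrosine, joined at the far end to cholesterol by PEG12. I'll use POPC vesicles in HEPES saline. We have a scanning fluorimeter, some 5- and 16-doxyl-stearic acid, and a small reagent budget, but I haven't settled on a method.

Overlapping signals from several residues often spoil this job, but your single tryptophan spares you that. Be careful with the probes on your shelf, though. They measure position against a reference that is itself free to move, and any distance the reference travels gets wrongly attributed to the target.

For constructs like yours, 16-doxyl can quench a water-exposed tryptophan while 5-doxyl does nothing, probably because the chain curls its label up to the surface. Read literally, that puts the residue 1–2 nm too deep. The pattern supplies no depth, so build your answer on other measurements.

Titrate acrylamide with and without vesicles, exciting at 290 nm, and take the slope of unquenched over quenched intensity against concentration. Burial should slash it, while surface residues keep around 60–100%. Run untagged peptide too, since its slope can fall without any binding.

Next compare spectra. Brighter, bluer emission suggests burial, and a peak remaining near 350 nm favours exposure.

Then confirm attachment using vesicles labelled with di-8-ANEPPS. Follow the 455/525 nm excitation ratio at 670 nm emission as you add peptide, and fit a binding curve. If it binds and the tryptophan stays exposed, draw that residue at or just above the headgroups.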